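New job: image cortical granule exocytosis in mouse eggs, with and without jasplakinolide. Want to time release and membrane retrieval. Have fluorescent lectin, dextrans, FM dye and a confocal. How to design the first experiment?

Start by timing release with lectin and testing retrieval with a dextran pulse, comparing jasplakinolide with matched DMSO.

- Use 10 to 15 MII eggs per group, plus unactivated controls. Remove the zona with brief acid Tyrode's, allow 30 to 60 minutes' recovery, and settle them on glass in BSA-free medium at 37 °C.
- Pretreat with about 500 nM jasplakinolide for 30 minutes and keep it present.
- Activate with 10 mM strontium in calcium-free medium. Ionomycin at 2.5 to 5 µM for a few minutes is better if you need synchrony, while sperm are the most physiological trigger.
- Keep lectin, ideally LCA at 5 to 10 µg/ml, in the bath. Image the cortex away from the granule-free spindle region every 2 to 5 seconds initially, then less often out to an hour. New spots mark release.
- Add 10 kDa dextran at about 0.5 mg/ml for 10 minutes, starting 0, 15 or 30 minutes after activation in separate groups. Wash and take stacks. Retained puncta indicate sealed compartments.

Save FM dye, at 2 to 4 µM, for following individual membrane events in a second run, since it also labels constitutive endocytosis.

Pilot the untreated eggs first at low laser power. Include a calcium indicator if you can, so that delayed activation isn't mistaken for delayed exocytosis.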